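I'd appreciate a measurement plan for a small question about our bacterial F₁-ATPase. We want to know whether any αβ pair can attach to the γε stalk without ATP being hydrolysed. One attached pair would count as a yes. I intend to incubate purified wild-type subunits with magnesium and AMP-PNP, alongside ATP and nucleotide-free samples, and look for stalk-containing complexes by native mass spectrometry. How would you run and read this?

AMP-PNP suits this question. It causes trouble when the answer depends on a finished ring: with Acetobacterium woodii subunits, its spectra go no further than α₂β₂γε, whereas ATP, ADP and ATPγS yield α₃β₃γε. Labs have mixed results on that point, and your ATP sample will let you check your own enzyme. But you need only one attached pair, so a missing third cannot change your answer, whatever its cause.

Combine α, β and γε at 3:3:1 with 2 mM AMP-PNP and 2 mM MgCl₂, and hold the mixture at 4 °C for an hour. Prepare your two controls in parallel. Carry each sample's nucleotide and magnesium into its measurement buffer, and acquire all spectra under the same mild conditions.

Calculate the masses of αβγε and α₂β₂γε, taking account of tags, charge states and possible loss of ε. Either species in the AMP-PNP sample, or a full ring, demonstrates attachment without hydrolysis. Free αβ dimers do not, because they contain no stalk. Go ahead with the three samples you proposed.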